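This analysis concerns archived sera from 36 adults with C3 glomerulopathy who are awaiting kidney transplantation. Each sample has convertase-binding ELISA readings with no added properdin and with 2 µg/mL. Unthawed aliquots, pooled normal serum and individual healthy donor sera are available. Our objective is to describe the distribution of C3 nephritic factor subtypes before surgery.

The customary first analysis would label every sample positive in both wells as properdin-independent. We will avoid this because properdin-inhibited antibodies often remain positive at 2 µg/mL, which is below circulating levels.

The primary classification will be functional. Sera mixed equally with normal serum will undergo two-step rabbit erythrocyte assays, with convertase assembly under C5 blockade. We will score untreated mixtures at about 30 and 40 minutes, and properdin-blocked mixtures (Salp20, 6.25 µg/mL of undiluted serum) at about 50 and 60, once controls reach background. Mean lysis will be divided by that of the matching same-run pool. Each cutoff will be the outlier-checked donor mean plus three standard deviations.

Stabilization only without blockade will define dependence, only with blockade inhibition, and in both conditions independence. Purified immunoglobulin will be compared in normal and properdin-depleted serum for confirmation.

Binding titrations covering zero, 0.5–4 µg/mL and higher properdin concentrations will provide support. Lacking validated thresholds, we will compare them with functionally typed references. Samples with only the existing readings will remain undetermined.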